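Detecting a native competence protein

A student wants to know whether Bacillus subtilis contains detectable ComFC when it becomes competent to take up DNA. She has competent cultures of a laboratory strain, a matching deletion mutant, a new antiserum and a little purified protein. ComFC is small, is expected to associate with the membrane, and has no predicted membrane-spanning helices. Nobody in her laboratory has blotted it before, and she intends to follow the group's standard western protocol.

The first blot should compare unheated and boiled portions of the same extract. Standard protocols usually waive boiling only for proteins with several transmembrane helices, yet heat can also wipe out the band of a globular membrane-associated protein. The loading control may look normal throughout. Evidence for this is narrow and homologues may differ, so the comparison must decide.

1. Break both strains by sonication on ice, with protease inhibitors present.
2. Mix with reducing Laemmli buffer and split each sample, including the purified protein.
3. As starting conditions, hold one set at room temperature for 10–15 minutes and the other at 95 °C for 5 minutes.
4. Load equal amounts side by side without delay.

Judge specificity by absence from the mutant, because unheated proteins can migrate oddly. Choose the preparation with the stronger specific band, retaining boiling if it does equally well. With room for only one condition, start ComFC unheated. Two blank results call for an unboiled membrane fraction and a spiked detection limit, and justify only the words "not detected."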